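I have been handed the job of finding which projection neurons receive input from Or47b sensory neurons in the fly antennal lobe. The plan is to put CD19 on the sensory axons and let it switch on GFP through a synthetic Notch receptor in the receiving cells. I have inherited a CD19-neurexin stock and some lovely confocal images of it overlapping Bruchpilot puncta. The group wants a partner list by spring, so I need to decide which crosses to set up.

I should start with synaptobrevin and syndecan fusions, and choose between them by whether they spare known non-partners. Neurexin fusions can look convincingly presynaptic and still label projection neurons of other glomeruli, probably because leftover ligand triggers the receptor at nonsynaptic contacts. More imaging won't settle this, since syndecan also appears along axons yet can trace selectively.

I need CD19 after the transmembrane segment of neuronal synaptobrevin, or at syndecan's amino terminus. I'll express the receptor, carrying neuroligin's intracellular domain, only in projection neurons across many glomeruli, with membrane-bound GFP to show their dendrites.

Or47b axons end in VA1v, so my deciding number is the count of labeled uniglomerular neurons with dendrites elsewhere. Any ligand that exceeds its driverless control is out. Multiglomerular cells could be real partners, so they get their own column. If expected cells are missing, I'll stain for the receptor, and if I add a ligand copy, I'll repeat the count.

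The evidence covers few glomeruli and other labs' results are mixed, so I must check my own stocks. New partners remain candidates until electron microscopy or paired recordings confirm them.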